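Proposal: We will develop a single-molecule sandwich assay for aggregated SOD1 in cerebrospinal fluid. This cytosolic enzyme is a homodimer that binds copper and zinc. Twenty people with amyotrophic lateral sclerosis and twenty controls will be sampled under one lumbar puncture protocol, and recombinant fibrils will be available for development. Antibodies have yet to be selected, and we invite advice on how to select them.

Review: The selection has to allow for a protein that is paired with a copy of itself even in health. The customary way to make a sandwich selective for aggregates is to put the same monoclonal on both sides. All that this demands of a molecule, however, is two accessible copies of one site, which a correctly folded complex may also offer.

Native SOD1 could therefore contribute signal in every participant, burying a small disease-related excess. The applicants might then report that patients have no more aggregates than controls. Development on fibrils alone would give no warning, since it never asks the assay to reject the healthy form.

My concern comes from plasma p53, where using DO-1 twice leaves controls high, probably through native dimers and tetramers. The unfolding-dependent detector PAb240 discriminates much better, despite losing to DO-1 on recombinant aggregates. Whether SOD1 behaves likewise needs checking.

I recommend a capture antibody indifferent to conformation, with a detector whose epitope is uncovered only when SOD1 unfolds. Compare this with the same-antibody pair on at least ten patients and ten controls, retaining the fibrils as a positive control. The proposal should state in advance that the pair will be chosen for group separation and near-blank controls, whichever responds more strongly to fibrils.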